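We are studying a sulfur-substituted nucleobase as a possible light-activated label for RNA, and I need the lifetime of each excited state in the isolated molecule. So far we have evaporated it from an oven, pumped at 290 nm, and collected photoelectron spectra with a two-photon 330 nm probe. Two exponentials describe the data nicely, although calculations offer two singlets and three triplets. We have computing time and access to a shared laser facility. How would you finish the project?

I would begin by finding out which of those five states your probe can detect. Ionization mostly removes the excited electron and keeps the hole, so a state excited out of a deep orbital needs a high cation state. If that is out of range, a slow step can vanish from an excellent fit.

First, obtain the leading configuration for all five, calculating the triplets in their own right. A triplet whose configuration has no low-lying singlet equivalent is the chief suspect, as your singlet signals say nothing about its visibility.

Second, pair each state with the cation made by removing its excited electron. Your two photons supply about 7.5 eV, so the electron leaves with roughly 7.5 eV − [E(paired cation) − E(excited state)]. Take both energies at that excited state's geometry. Anything negative or marginal is at risk. This is the decisive calculation, and using the lowest ionization energy throughout would defeat it.

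Third, apply for an extreme-ultraviolet probe for the states at risk, and include high binding energies. Extra delay points with your present probe cannot substitute.

Fourth, while waiting, collect broadband transient absorption with 290 nm excitation, in an alkane if solubility permits. Set the magic angle, subtract a solvent blank, and correct the chirp. Give both experiments plenty of points over the first several picoseconds.

Fifth, fit individual spectral windows with a sequential model convolved with the instrument response. Look for one band falling as another grows, and check the growing band against computed excited-state absorptions.

Finally, set the time constants side by side. Visible accumulation excludes an intermediate too fleeting to detect, but cooling can look similar, so change solvent and seek gas-phase support. Keep solution values separate from your isolated-molecule lifetimes.

Direct evidence for the deep-hole explanation is limited, and the higher-energy run is your test. If all five states have ample energy to spare, investigate fast decay or overlap.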